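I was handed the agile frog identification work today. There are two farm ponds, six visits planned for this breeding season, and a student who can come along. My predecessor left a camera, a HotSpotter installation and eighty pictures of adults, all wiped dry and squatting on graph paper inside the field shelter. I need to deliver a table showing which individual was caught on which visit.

What I need is for one frog to look the same twice. Squatting hides the leg bands, and the shelter won't stop dry bumps and muscles from casting shadows that HotSpotter might match. Covering the frog with water should remove most of that shading and the sheen. If I let it swim, however, its legs will be somewhere different in every frame. I therefore need both water and the student's hands.

I'll pack a rinsing bucket, an umbrella and a blank tray for shallow, clean, frog-safe water. The graph paper can go, because its grid offers false matches too. After the rinse, the student will hold each frog briefly under by the ankles, back upwards, and guide the legs gently behind it. I must explain that the knees stay a little bent, nothing gets twisted and the shins stay visible. I'll shoot straight down through settled water, shaded and flashless, then select whole animals facing one way.

I can't assume this works equally well outdoors. I'll see where confirmed recaptures rank in a full-sized database and examine any misses for features on shadows or background.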